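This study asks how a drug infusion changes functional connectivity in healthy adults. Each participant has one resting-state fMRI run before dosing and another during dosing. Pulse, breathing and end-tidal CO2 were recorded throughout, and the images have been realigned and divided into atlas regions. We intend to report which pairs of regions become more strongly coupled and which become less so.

We will first quantify drug effects on physiology and movement. Regressing out the recordings can leave spatially structured artefacts that resemble coupling. With ketamine, physiological or tissue regression can give mostly increases where independent component analysis (ICA) denoising gives mostly decreases.

The primary model will therefore jointly remove spatial ICA noise time courses, 24 motion terms, cardiac and respiratory phase, heart rate, respiratory volume and end-tidal CO2. Noise labels will be inspected in both states, and data and regressors high-passed at 0.01 Hz. Three comparison models, all retaining motion, will use only physiology, only tissue signals or only ICA.

To check regressor count, we will phase-randomise each ICA and physiological regressor until it correlates with its original at |r| < 0.1, then add these surrogates to the tissue model. Reproducing the ICA result would suggest nonspecific signal loss.

For each model, we will test atanh(r_drug) − atanh(r_baseline) with false discovery rate correction, calling only shared changes robust. If drug-related noise is substantial or unknown, we will favour ICA and show the alternatives, since ICA can also remove neural signal.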